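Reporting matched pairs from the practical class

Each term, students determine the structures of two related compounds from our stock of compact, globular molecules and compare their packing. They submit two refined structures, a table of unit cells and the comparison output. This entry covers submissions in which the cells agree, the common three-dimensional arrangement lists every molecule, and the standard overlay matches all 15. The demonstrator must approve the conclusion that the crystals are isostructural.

1. Note the molecular shape. Long or flat molecules need overlays of 20 to 30, because 15 may cover only one double layer. Ours are globular, so the standard Mercury cluster already has neighbours in all directions.
2. Accept the three-dimensional match. XPac overstates similarity when it skips alternate molecules, and these submissions list them all.
3. Approve "isostructural" without further runs, since neither source of error applies.
4. Have the student quote the match count, RMSD, dissimilarity index, atoms and tolerances, so that others can repeat the comparison.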